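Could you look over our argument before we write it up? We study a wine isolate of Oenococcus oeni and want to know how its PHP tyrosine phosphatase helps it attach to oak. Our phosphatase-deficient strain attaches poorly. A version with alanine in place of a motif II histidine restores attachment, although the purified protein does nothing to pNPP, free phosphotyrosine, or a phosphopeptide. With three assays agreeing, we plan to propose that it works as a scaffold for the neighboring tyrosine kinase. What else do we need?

You need to know whether that protein dephosphorylates the kinase. All three of your assays use small artificial substrates, so they can share the same blind spot. A PHP enzyme missing a metal-binding histidine can fail on all of them and still look like wild type on its partner in an endpoint assay. Protein contacts may help the damaged site, or a slow enzyme may simply have time to finish. For now, you have shown that attachment does not need that histidine.

First, make a few more mutants, above all the motif III catalytic arginine changed to alanine.

Second, purify the kinase's catalytic domain from E. coli and confirm that it arrives autophosphorylated.

Third, mix 5 µg of kinase with 5 µg of phosphatase in 50 µl at pH 8 with 1 mM manganese chloride, and incubate for two hours at 37°C. Tune pH and metal with wild type, which may barely work at pH 7. Then run every mutant alongside wild-type, no-enzyme, and EDTA controls.

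Fourth, immunoblot for phosphotyrosine and total kinase. The fraction remaining is the sample's phosphotyrosine-to-kinase ratio divided by that ratio without enzyme. A mutant counts as inactive only if this stays near one after long incubation. To compare rates, shorten the reaction and use less enzyme.

Fifth, repeat the attachment assay with wild type and a mutant that passed, checking folding, abundance, and kinase phosphorylation in the cells.

If that mutant fails to restore attachment, catalysis is probably required. If it restores attachment while the kinase stays hyperphosphorylated, your scaffold proposal has support.

Little is known about how common the mismatch is or how it plays out in cells, so your original mutant could still pass. If the kinase proves not to be the physiological substrate, compare several independent active-site mutants and keep the claim provisional.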